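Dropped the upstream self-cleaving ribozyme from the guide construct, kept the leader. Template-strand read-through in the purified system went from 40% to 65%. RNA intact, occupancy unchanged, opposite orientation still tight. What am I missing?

Most likely the leader is now staying on your guide as an unpaired 5′ tail, where the ribozyme used to remove it. With template-strand targeting, polymerase meets that PAM-distal end first and rezips the DNA bubble, and a dangling tail probably helps the guide start peeling off. So dCas9 binds normally but is evicted more easily, while the block from the PAM side holds, which fits your controls.

The effect of any particular leader needs testing. Run old and new guides side by side on a denaturing gel, since intact RNA can still be too long. Then compare both with a synthetic guide starting exactly at the spacer, using the same dCas9 batch and single-round transcription.

- If the clean guide returns to about 40%, the 5′ end is the likely culprit. Restore the ribozyme, or delete the leader and start transcription at the spacer. With T7, choose a spacer beginning with G or test a single added G.
- If heating and refolding the new guide before loading rescues it, the leader is probably promoting misfolding. Check for predicted pairing with the spacer, and remove it if present.
- If the old guide also gives 65% now, the assay has shifted. Check NTPs, polymerase concentration, incubation time and any GreB, which raises read-through from this side.

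For a tighter block, try replacing the leader with a six or seven base inverted repeat that pairs with the displaced DNA strand, bridging the bubble. Keep the leader version as its unpaired control, and for tuning repression without changing occupancy.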